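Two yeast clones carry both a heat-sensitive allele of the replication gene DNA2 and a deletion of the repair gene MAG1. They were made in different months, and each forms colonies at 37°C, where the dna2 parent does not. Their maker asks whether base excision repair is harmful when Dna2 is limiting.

Heat often destroys a temperature-sensitive protein, so anything preserving it can restore growth. Faulty replication can generate such mutations, and poor growth selects them in every construction. Two matching clones could therefore both have regained Dna2.

Hence, measure the protein first. Shift both clones, their parent, and wild type to 37°C until the parent's Dna2 is depleted, then immunoblot with a loading control. If the clones retain Dna2, report that and withhold the repair explanation. Whatever the blot shows, backcross and add back MAG1 before assigning a cause.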